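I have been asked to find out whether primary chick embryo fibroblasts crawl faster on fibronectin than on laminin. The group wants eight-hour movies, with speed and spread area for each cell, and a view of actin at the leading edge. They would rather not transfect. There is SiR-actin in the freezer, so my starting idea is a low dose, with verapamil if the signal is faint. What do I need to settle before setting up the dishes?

The label is the first thing to settle, because speed and area both depend on the actin it binds. In live HeLa cells, SiR-actin causes blebbing and bright aggregates within six hours, even at 100 nM, and at 500 nM it slows migration. Verapamil brings the blebbing forward to as early as one hour. So I cannot count on a low dose being harmless, and my remedy for a faint signal is a poor one.

SiR-XActin largely avoids those artefacts in HeLa cells and has no significant effect on their migration. It is the better starting choice. However, the blebbing depends on cell type, and how the two probes compare in primary cells is unsettled. I will treat distortion as an open risk in these fibroblasts and build a comparison into the run.

1. I will plate cells on both coatings, with wells for the probe and matching wells for solvent alone.
2. I will add SiR-XActin to the culture medium at 500 nM, the dose for migration work, with no verapamil.
3. I will leave the cells under their normal culture conditions for about two hours.
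4. I will image with excitation near 652 nm, without washing, and include the probe in any replacement medium.
5. I will record every well by transmitted light for the full eight hours. That lets me compare shape and speed in labelled and solvent-only cells by the same method, including changes that develop late.
6. I will look through the fluorescence movies for bright aggregates.

If the labelled cells differ, the first thing to try is less probe and less light, followed by the same comparison. The result I am looking for is labelled cells that spread and crawl like their solvent-only partners, with no aggregates. With that in hand, I will use the 500 nM SiR-XActin movies to compare fibronectin with laminin.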